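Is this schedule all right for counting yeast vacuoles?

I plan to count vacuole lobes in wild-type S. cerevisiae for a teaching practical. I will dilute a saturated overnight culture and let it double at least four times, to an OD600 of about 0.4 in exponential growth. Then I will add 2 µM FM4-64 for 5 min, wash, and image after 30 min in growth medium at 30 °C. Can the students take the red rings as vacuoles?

Yes. Half an hour is the normal chase for log-phase wild type, and it labels the vacuolar membrane.

You would have reason to change it if you were staining cells in early stationary phase. By available accounts the dye takes a good deal longer to arrive then. At that stage pep4Δ and atg15Δ mutants are also slower than wild type, with many cells showing surface dye and puncta even after 3 h. For such cultures you would start at 3 h and verify each strain separately.

Your starter is saturated, but what counts is the state of the cells when they meet the dye. After four doublings yours will be growing exponentially, and they will continue to do so through the chase.

Have the students focus up and down through each cell, because growing yeast often have several lobes at different depths. A glance at the transmitted-light image will help them get their bearings, and everyone should use the same rule for counting mothers and buds. Keep the 30 min chase in your handout.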